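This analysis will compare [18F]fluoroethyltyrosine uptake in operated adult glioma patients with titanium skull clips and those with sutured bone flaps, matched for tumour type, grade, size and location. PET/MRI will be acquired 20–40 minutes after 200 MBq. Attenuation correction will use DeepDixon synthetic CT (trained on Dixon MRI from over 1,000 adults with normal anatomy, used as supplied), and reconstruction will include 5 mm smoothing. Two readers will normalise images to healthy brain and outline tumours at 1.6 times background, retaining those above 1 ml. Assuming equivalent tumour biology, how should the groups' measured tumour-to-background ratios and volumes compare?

Titanium clips leave small signal voids on Dixon MRI, and a network trained on normal anatomy may fill these with the wrong tissue or draw intact bone across a surgical gap. Both groups have had craniotomies, so errors from the bone flap are largely shared. Only the additional error around the clips could separate them.

To matter, that error would have to affect a substantial share of the lines of response through the tumour. At 511 keV, soft tissue attenuates by about 0.10 per cm and skull by roughly 0.15 per cm. Mistaking 5 mm of bone for soft tissue therefore changes the correction by roughly 2–3%, and treating a full centimetre of tissue as air changes it by about 10%, in each case only along lines crossing that spot. Clips are small, titanium disturbs MRI far less than steel does, and most lines through a tumour will miss them. The resulting error in tumour uptake should be roughly 1–2% or less, rising to a few percent in cortex directly beneath a clip. A large mesh or a void several centimetres across would be a different case, but neither is expected from these fixings.

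The analysis reduces the effect further. Normalising to healthy brain cancels any global bias, 5 mm smoothing softens local errors, and the 1 ml minimum excludes tiny foci. A small change in uptake can shift the 1.6 contour slightly, particularly in faint superficial lesions, but this will be minor beside the variation between patients and in the readers' background placement.

The two groups should therefore show closely similar mean and maximum tumour-to-background ratios and similar tumour volumes, with no meaningful systematic offset from the clips. They will be compared as planned, using the supplied attenuation correction and reporting the matched differences with confidence intervals.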